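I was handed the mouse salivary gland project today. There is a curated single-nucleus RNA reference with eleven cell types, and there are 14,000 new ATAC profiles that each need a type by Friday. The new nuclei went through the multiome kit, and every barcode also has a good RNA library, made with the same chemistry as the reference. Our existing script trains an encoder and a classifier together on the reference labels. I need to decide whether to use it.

A hasty answer would treat these as unpaired ATAC cells and estimate a correspondence I already have. Training an embedding on RNA labels is risky when those labels must reach ATAC cells through a learned alignment. There it seldom helps and can hurt, so I would integrate without labels and then use nearest neighbors. But each of my nuclei has its own RNA, so the prediction stays within one modality. I'll run our supervised script on that RNA, check marker genes, and copy each label to its ATAC profile by barcode.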